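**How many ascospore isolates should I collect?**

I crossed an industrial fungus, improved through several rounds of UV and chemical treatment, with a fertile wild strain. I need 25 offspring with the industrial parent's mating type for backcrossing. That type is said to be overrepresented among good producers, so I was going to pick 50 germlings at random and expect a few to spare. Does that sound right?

**Best answer:** Fifty could leave you well short, because it assumes that half the survivors carry your type. Mutagenized strains often harbor translocations and harmful mutations that kill some spores and make linked alleles scarce. Random picking only samples what lived. A type can also be overrepresented among good producers while remaining a minority everywhere. Type 50–100 unselected viable isolates from your own cross, calculate the wanted fraction p, and expect to need 25/p isolates, plus a margin for chance. If p is a quarter, that means 100 before the margin.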